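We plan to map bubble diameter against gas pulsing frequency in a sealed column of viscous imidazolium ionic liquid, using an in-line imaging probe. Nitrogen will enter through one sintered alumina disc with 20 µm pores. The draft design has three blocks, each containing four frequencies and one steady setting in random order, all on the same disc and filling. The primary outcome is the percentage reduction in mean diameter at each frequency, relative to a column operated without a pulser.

The steady setting will be removed from the randomization and run first. In this system, steady bubbles can be about a third smaller after pulsing than before, so a reference taken mid-block can understate the diameter difference by half or more. Shuffling the order does not restore an untreated disc and liquid.

Each block will begin with a clean, dry disc, isolated from the pulser during setup. Once diameter stabilizes under steady flow, we will record the reference mean, D₀. We will then measure the pulsed mean, D, at the same outlet gas flow and calculate the reduction as 100 × (D₀ − D)/D₀.

Each block will close with steady flow at that outlet rate. This reading will be tabulated separately, with the time since pulsing stopped, and will never be pooled with D₀.

Because recovery time is not established, we will drain, clean and completely dry the system between blocks instead of resting it. A new block will proceed only when its opening steady diameter matches the original reference.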